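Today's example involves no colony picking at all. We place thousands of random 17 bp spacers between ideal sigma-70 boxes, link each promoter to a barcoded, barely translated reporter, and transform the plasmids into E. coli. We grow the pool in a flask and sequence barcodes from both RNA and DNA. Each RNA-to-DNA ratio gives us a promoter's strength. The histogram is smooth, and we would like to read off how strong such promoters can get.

Every ratio here comes from a lineage that tolerated its plasmid. With near-optimal promoters, most may not, however little protein they make. The histogram then ends early, and motifs that restrain transcription become common. Deeper sequencing cannot measure dead lineages.

So build matched, replicated libraries with poor spacing and with no boxes. Plate an aliquot of each transformation, divide your colony count by theirs, and compare motif frequencies. Check each system, because the evidence is narrow. If colonies are missing and composition is skewed, the histogram's edge is only a lower bound on the maximum.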